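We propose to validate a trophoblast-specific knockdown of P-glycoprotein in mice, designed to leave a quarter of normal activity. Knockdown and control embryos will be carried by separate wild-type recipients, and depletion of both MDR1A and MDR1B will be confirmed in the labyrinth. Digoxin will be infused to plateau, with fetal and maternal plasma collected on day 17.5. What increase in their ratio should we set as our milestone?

Reviewer's comment: Compensation by the other isoform would be the standard criticism, but you will confirm that both are depleted.

The milestone does, however, presume that the altered membrane governs your reporter's passage. Where an alternative conduit carries much of the load, even a large change in pumping leaves only a faint trace.

Gap junctions probably form such a conduit between the two syncytial layers, letting slender, poorly permeant digoxin pass the P-glycoprotein at their interface. I would predict an increase of only about a quarter, so a successful knockdown might be written off.

Please substitute paclitaxel, which is bulky and lipophilic. The expected fold change is R/[1 + a(R − 1)], where a is the activity remaining and R is the full knockout effect, about 7.5 for paclitaxel at this age. That gives nearly threefold. Start from 3 µg/h subcutaneously for 48 hours, measure maternal and fetal binding in each group by equilibrium dialysis, and state the milestone in unbound ratios.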